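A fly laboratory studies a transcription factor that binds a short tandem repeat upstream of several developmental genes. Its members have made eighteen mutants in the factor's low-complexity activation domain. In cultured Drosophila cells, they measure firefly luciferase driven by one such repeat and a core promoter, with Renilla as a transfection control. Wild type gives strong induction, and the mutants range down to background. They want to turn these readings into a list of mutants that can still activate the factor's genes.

The usual approach ranks mutants on this reporter and calls the lowest inactive. Its flaw is that the reading depends on both the protein and the DNA surrounding the repeat.

To see why, write firefly signal as T × B × F, where T is transfection efficiency, B is basal output and F is fold induction. Dividing by Renilla removes T. Dividing again by the empty-vector ratio removes B. Because no activation gives F = 1, relative activity is R = (F_mutant − 1)/(F_wild-type − 1).

Promoter context cancels from R only if it scales mutant and wild-type activation equally, and nothing guarantees that. An EWS/FLI mutant can have R near zero on an isolated repeat and near one on the native promoter, with partial endogenous activity. Neighboring factors might compensate for a weak domain, but that is unproven, and whether fly factors behave similarly is unknown. R must therefore be measured in both contexts.

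1. Clone a native target promoter, including its repeat and start site, into a promoterless firefly vector. Keep the same repeat allele in the isolated reporter.

2. Make repeat-free versions of both. Attribute activity to the repeat only if its removal reduces induction.

3. Test all eighteen mutants on both designs, alongside wild type, empty vector and an activation-domain deletion, at comparable protein levels. This matters most, since following up only isolated-repeat hits discards mutants that need native context.

4. Calculate R separately for each reporter, and set each inactive range from deletion replicates. Averaging would erase the difference being sought.

5. Classify mutants as active if they work on both, context-dependent if they work on one, and inactive in these assays if they fail both.

6. Since a native reporter can overstate function, deplete the endogenous factor and rescue with representatives of every class, including negatives. Sequence RNA, and compare the fraction of targets restored and the size and direction of changes with wild-type rescue. Test developmental function separately.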